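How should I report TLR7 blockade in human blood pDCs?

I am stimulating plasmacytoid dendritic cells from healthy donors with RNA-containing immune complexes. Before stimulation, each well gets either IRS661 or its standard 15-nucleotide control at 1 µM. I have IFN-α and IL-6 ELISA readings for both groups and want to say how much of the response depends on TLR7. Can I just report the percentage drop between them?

Not yet. That supposedly inactive 15-mer can itself induce IL-6 and IFN-α in mouse pDCs. It can also boost agonist-driven IL-6 while barely changing agonist-driven IFN-α, so it looks inert yet exaggerates IL-6 inhibition. The evidence comes from one laboratory and does not establish this in human cells, so check yours.

Use an equimolar IRS661 scramble matching its length, composition and backbone. Compare it with vehicle for both cytokines, with and without immune complexes. Accept it only if it stays at baseline alone and neither raises nor lowers the stimulated response.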